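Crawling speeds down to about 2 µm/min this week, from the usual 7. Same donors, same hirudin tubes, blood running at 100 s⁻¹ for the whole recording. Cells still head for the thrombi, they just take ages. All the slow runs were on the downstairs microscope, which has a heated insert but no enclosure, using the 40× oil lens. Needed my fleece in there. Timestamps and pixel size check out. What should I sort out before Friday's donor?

Sort out the temperature at the cells first. An unheated oil objective draws heat through the coverslip exactly where you're imaging, so in a cold room that spot can be well below 30°C while the insert reads 37°C. That fits slow crawling with preserved direction.

Before Friday, tape a fine thermocouple inside a spare channel and run buffer at your usual rate, with the lens oiled and in focus. Then lower the objective to break contact. If the temperature climbs, the lens is your heat sink. If it climbs when you stop the flow, the incoming fluid is cooling it too.

Borrow an objective heater, give it 30 to 45 minutes to settle, and adjust until the channel reads 36 to 37°C. Keep the blood at 37°C during the run, shorten and insulate the inlet tubing, and shield the stage from draughts. Warming slides and buffer overnight helps prevent bubbles.

If you can't get a heater, use a dry 20× lens, which is plenty for tracking, or go back upstairs. On Friday, run one channel on each microscope at similar times after the draw. If downstairs is still slow at a measured 37°C, reduce the illumination, since light damage is the next suspect. Keep this week's slow runs out of the pooled speeds.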